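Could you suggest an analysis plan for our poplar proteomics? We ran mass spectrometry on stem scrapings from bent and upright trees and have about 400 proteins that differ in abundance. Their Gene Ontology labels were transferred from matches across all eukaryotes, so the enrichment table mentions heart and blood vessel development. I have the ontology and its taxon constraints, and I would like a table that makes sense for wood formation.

Start from what plants are known to do. Cutting forbidden terms with their descendants and regulators could cost you regulation of vasculature development, which curators use for plants although its target process has been restricted to vertebrates.

1. Pool experimentally supported terms from all green plants, plus terms constrained to plants alone.
2. Add their ancestors, tracking what introduced each.
3. Read the annotations behind every constraint conflict. Retain real plant processes, reject apparent predictions bearing manual evidence codes, and regenerate the ancestors.
4. For both changed and background proteins, move each label outside this set to its most specific allowed ancestor on every upward path. Save the originals and regard the substitutes as hypotheses.
5. Rerun the enrichment.

Circulatory system development may return through a legitimate term. Hiding it from the table is sensible, though untested. Before interpreting anything, justify each lost experimental annotation, trace leftover animal terms to their sources, and restore valid plant functions excluded for lack of annotations. The frequency of conflicts is unmeasured, so tally them in your release.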